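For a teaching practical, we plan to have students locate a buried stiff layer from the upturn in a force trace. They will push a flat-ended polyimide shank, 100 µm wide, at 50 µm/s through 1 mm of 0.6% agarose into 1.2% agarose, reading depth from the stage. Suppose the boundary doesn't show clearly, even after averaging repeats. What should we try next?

The exercise treats rising resistance as news about the material, although the tool can generate a rise by itself. An advancing object may pack a soft solid ahead of it, and it rubs over more surface as it sinks. Even a uniform sample can then seem to stiffen.

Your flat end could create such a ramp in the top layer, hiding the boundary or adding peaks that students mistake for it. The tip would also penetrate less than the stage travels, so they would place the layer too deep.

Try a 30° point, 25 µm thick. In short agarose insertions, such tips tend to open straight cracks under nearly constant load. Blunt ends can drive conical cracks, compressing the gel and multiplying the slope by tens. Some labs see rising force with sharp probes too, possibly from friction, so test both tips in uniform 0.6% gel first. Film the cracks using 2 mg/mL DiI in ethanol, compare penetration with travel, and measure force on the way out. If a straight crack comes with a substantial pull, try lubricating, and film again before returning to the layered gel.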